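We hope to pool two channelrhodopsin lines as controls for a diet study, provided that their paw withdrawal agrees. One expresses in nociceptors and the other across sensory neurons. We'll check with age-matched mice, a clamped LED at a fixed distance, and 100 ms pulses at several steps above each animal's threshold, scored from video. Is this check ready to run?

Unsteady light delivery is what most people would question, but your clamp takes care of that.

My concern is that every test stimulus jumps straight to full strength. A jump synchronizes whatever cells it reaches, so unlike populations may give similar outputs, and raising its height doesn't show what happens during a slow climb.

With your two kinds of line, pulses produce similar clusters of latencies. Rising light produces consistent withdrawal in nociceptor-targeted mice and a mixture of prompt and late responses in pan-sensory mice. Touch-fiber inhibition might be responsible, although that hasn't been tested. Your check therefore leans toward agreement, and could justify a control group that is really two groups.

Add a second waveform before you run it. Ramp the light linearly over 15 s, stopping at withdrawal, with one maximum for everyone, chosen so that the quicker line responds at around 1–2 s. Counterbalance seven or more ramps per mouse with your pulses, at least two minutes apart, and keep nonresponses as censored values. Pool only if the lines agree under both waveforms, including in each animal's median ramp latency and coefficient of variation.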